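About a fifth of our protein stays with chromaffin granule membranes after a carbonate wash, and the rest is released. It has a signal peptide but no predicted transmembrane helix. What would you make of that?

My best bet is a soluble granule protein, with the retained fifth representing either incompletely removed matrix or a small pool bound to the inner membrane face. Chromogranins also persist in these preparations, so carbonate resistance alone doesn't make it integral.

First, blot the same fractions for chromogranin A and an integral marker such as cytochrome b561. If chromogranin retention is similar, you have no evidence of binding beyond that of ordinary contents. If it clears while your protein stays, the pool is worth pursuing.

In that case, re-extract the pellet in fresh 100 mM sodium carbonate for 30 minutes on ice, then float the membranes up through sucrose. Trapped protein should fall with re-extraction, free aggregates should stay at the bottom, and bound protein should rise with the cytochrome. Leftover matrix can float too, so if chromogranin persists at either stage, try dispersing it with 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. This buffer is designed for casein aggregates, so check that chromogranin clears while the cytochrome stays.

A persistent floating pool would have precedent, since dopamine beta-hydroxylase and carboxypeptidase E both have soluble and membrane forms. Compare the two pools side by side on a gel, as a slightly larger retained form could indicate an uncleaved signal peptide or an anchoring segment removed by processing. Triton X-114 partitioning would then help test whether that form is more hydrophobic.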